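The ligation has been heated to 95 °C and diluted, and still USER II barely opens the hairpin adapters on the DNA in it. The same enzyme mix cuts free adapter happily. I gather that some unknown leftover probably inhibits it, since a column cleanup brings most of the cutting back.

My other reading concerned digesting plasma with a protease. Unidentified small solutes suppress cleavage until they are dialysed away, and two dilute runs can agree while both are low. In each, the sample brings its own hindrance, and a reassuring check misses it.

Now for my own job.

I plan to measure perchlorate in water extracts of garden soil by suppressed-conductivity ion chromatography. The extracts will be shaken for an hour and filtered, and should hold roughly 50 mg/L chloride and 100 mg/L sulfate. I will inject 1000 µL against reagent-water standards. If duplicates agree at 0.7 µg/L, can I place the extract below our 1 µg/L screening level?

My standards would be the free adapter, and my duplicates those two agreeing runs. The hindrance would be soil anions, whose broad peak can deform perchlorate's. I might clear a plot that needs investigating.

In drinking water, large injections can read 30–50% low near 1 µg/L, increasingly so with greater volume or less perchlorate. Reports conflict even there, so for soil I only suspect it. I will spike a similar perchlorate-free extract at 1 and 5 µg/L and test 500, 700 and 1000 µL, looking for 85–115% recovery. Anion-removal cartridges may not cope with soil's other constituents, so I won't assume that cleanup rescues me too. A reading of 0.7 stays unresolved until mass spectrometry confirms it.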